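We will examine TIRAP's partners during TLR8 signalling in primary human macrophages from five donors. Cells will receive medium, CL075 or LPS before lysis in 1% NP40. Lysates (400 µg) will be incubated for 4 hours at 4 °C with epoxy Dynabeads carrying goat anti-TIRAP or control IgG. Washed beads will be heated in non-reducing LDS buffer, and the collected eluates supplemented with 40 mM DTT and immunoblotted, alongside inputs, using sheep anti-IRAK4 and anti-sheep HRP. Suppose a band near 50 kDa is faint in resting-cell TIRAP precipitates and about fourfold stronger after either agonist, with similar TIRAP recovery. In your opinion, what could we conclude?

Follow the capture antibody first, because its heavy chain runs close to IRAK4 and anti-sheep HRP will probably recognise goat IgG. It is covalently attached to the beads and spends four cold hours in mild detergent. It is then heated without reductant, so its disulfides largely hold, and even chains not directly coupled mostly stay tethered. DTT arrives only after the beads are gone. A little antibody may escape and be reduced to 50 kDa, which could account for the faint resting band. To explain your result, however, equal portions of the same beads would have to shed four times more in stimulated lysates. They have no evident reason to do so, and similar TIRAP recovery argues against unequal bead loading. A constant heavy-chain background would actually make you underestimate the increase.

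Now follow IRAK4. In the stimulated cell it is recruited into MyD88 assemblies, and at lysis it is suddenly diluted and chilled. During the incubation it could leave a complex, join one or stick to a bead. Dilution mainly favours loss, and any binding after lysis would still need an agonist-induced change to produce this difference. Activated assemblies could be stickier, but your control IgG beads test that directly, while the inputs show whether there is simply more soluble IRAK4 available.

Provided the IgG lanes from stimulated cells are essentially clear and the inputs are comparable, I would conclude that CL075 increases IRAK4's association with TIRAP-containing complexes, as does LPS, your positive control. That supports TIRAP joining the TLR8 signalling machinery in human macrophages, and heavy-chain leakage is not a credible explanation for the rise. It does not establish direct binding, since MyD88 could bridge the two, or show that signalling requires TIRAP. I would leave the faint resting band uninterpreted unless it exceeds that from anti-TIRAP beads processed without lysate.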